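Can a laboratory workhorse supply a result by itself? Dengue drugs are often tested in mice lacking receptors for interferon, an immune alarm signal. A drug that works in normal cells can fail in these animals, possibly because it needs that signal, and so be written off.

HEK293 cells have something extra instead. They make an adenoviral protein that sweeps certain signalling proteins into one large lump, which a microscopist can mistake for a natural complex. In either case, a peculiarity of the stock is read as a discovery.

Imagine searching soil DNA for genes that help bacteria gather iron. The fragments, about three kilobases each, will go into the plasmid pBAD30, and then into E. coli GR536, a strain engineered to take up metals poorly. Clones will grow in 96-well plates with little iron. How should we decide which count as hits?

Any threshold needs a reference culture, and a much-modified stock may bring more to that role than its advertised defect. Like HEK293, this one has a viral resident, the prophage ϕ80. For unknown reasons, intact pBAD30 encourages it to burst the cells, while interrupting the plasmid's cloning site eases the damage. Against empty vector, useless soil fragments could therefore pass as hits.

The reference must be tested before the library. Compare empty vector with plasmid-free cells and an inactive insert, measuring optical density about every six minutes, since cultures can collapse early and recover. Spot diluted culture fluid onto a lawn of sensitive bacteria, where phage leaves clear plaques. Remove the host's resistance cassettes to reduce lysis further, and confirm that the inactive-insert culture tracks the plasmid-free one. A hit should beat that control specifically when iron is scarce.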